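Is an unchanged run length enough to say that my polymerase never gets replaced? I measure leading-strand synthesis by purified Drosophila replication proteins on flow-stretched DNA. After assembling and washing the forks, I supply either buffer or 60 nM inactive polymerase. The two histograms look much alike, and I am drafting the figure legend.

No. Replacement after the resident leaves would not shorten anything, because that run has already finished. Inactive polymerase might also stabilize the helicase, lengthening runs enough to mask some displacement. Add a condition with 60 nM active polymerase. If it outperforms the mutant, suspect exchange. If all three match, write "no detectable displacement at 60 nM." Then follow bulk synthesis with saturating mutant. If products extend normally before stalling around your buffer-only total length, the mutant can compete and probably takes over once the original enzyme lets go.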